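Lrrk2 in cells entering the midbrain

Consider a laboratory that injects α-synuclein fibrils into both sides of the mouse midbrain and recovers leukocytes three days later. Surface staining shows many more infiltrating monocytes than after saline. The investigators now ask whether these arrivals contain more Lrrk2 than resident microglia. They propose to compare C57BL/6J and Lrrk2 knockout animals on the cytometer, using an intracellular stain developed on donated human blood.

The stain was developed on human cells, yet the samples will come from mice. Cultured mouse macrophages have about fivefold less LRRK2 than their human counterparts. Even an antibody that binds both proteins equally may therefore fail to lift wild types above background, and another clone faces the same shortage.

The measurement group should be BAC transgenics carrying unmutated mouse Lrrk2 under its native promoter (JAX 012466), whose macrophages approach human levels. Order them with the knockouts and a few nontransgenic littermates.

Titrate Alexa Fluor 647-conjugated c41-2 on fixed, permeabilized splenocytes, maximizing transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells. In perfused midbrain, exclude Ly6G-positive neutrophils and divide CD11b-positive events into CD45-low microglia and CD45-high infiltrates, retaining both Ly6C subsets. Specific signal is each population's transgenic median minus its knockout median from the same run. Expect signal in infiltrates and little in microglia.

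These values describe overexpression, which may change cell behavior. Support for the design is still slim, so use the littermates to check your own detection limit. Native amounts call for immunoblotting sorted cells.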